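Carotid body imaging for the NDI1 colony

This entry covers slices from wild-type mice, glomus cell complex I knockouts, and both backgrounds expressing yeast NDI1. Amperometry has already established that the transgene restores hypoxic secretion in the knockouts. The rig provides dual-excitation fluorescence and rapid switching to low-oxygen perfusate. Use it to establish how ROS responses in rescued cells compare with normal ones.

1. Target roGFP to the matrix. This choice matters most, because NDI1 faces that compartment and can convert its hypoxic ROS decrease into an increase. The intermembrane space oxidizes in both normal and rescued cells, concealing the difference.

2. Use animals and vectors without a GFP marker, whose fluorescence would distort the ratio.

3. Image all four genotypes. Wild type carrying NDI1 is an experimental group, since native complex I does not prevent the reversal.

4. Record without interruption before, during and after exposure to about 15 mmHg oxygen. With background removed, calculate R = F400/F484 and ΔR = R(hypoxia) − R(baseline). Read before reoxygenation so its effects are excluded.

5. Confirm recovery, then add 0.1 mM hydrogen peroxide to show that the sensor works.

6. Check NADH autofluorescence in 1 µM rotenone. A persisting hypoxic rise points to NDI1 as the active enzyme.

7. Report reversible, positive ΔR restricted to NDI1 carriers as altered ROS compartmentalization. Avoid claiming that ROS causes secretion, because NADH signaling also recovers. Supporting evidence is narrow, so verify the signs in pilot slices.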